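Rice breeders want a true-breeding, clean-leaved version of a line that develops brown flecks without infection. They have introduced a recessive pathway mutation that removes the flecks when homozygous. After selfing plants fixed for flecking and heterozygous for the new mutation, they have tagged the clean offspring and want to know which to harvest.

One quarter of the offspring are suppressor homozygotes and half are heterozygotes. If heterozygotes fleck with frequency b, and noncarriers always fleck, a clean plant is homozygous with probability (1/4)/(1/4 + (1−b)/2), or 1/(3−2b).

Harvesting every clean plant assumes b = 1. Yet normally recessive mutations can suppress dominantly, as sid2 does in Arabidopsis atips1. Then b = 0, three quarters are clean, and only a third of those breed true. Rice need not behave likewise, so measure b in genotyped heterozygotes beside matched flecking controls, and harvest marker-confirmed homozygotes.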